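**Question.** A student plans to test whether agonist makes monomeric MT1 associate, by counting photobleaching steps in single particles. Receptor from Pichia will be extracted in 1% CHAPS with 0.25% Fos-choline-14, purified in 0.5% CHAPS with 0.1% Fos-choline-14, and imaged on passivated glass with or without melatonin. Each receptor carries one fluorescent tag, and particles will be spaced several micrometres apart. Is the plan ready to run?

**Model answer.** Chance overlap of spots is the familiar hazard in step counting, but it is negligible at this spacing. The weakness is that an experiment on association begins with a solvent made mostly of its less dispersive ingredient. Such mixtures can deliver molecules already grouped, probably because the membrane around them never fully dissolves. Grouping left by the preparation is then hard to tell from grouping caused by the treatment.

CHAPS keeps MT1 able to bind ligand, but a four- to fivefold excess over Fos-choline-14 produces oligomers or aggregates. Counts will therefore run high even without melatonin. The student might infer that MT1 is naturally oligomeric, or miss an agonist effect because few monomers were available to respond. A binding assay would give no warning, since oligomers bind too.

The plan is not ready until CHAPS is reduced to a supplement. At 0.1%, roughly a fifth of its critical micelle concentration, it preserves binding while Fos-choline-14 furnishes the micelles. Fos-choline-14 should never be the smaller component by weight during purification. The student should extract with 0.25% Fos-choline-14 and 0.1% CHAPS, use 0.1% of each for affinity and size-exclusion chromatography, and take only the monomer fractions, verifying particle size by negative-stain electron microscopy before testing melatonin.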